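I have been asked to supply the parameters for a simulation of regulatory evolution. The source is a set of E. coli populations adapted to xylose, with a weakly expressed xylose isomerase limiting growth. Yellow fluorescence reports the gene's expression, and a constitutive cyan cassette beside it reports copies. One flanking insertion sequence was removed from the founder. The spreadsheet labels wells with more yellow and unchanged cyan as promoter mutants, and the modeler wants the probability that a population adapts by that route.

That probability will only be as good as the labels, and the labels assume cyan always gets copied with the isomerase. Why should it? Xylose rewards the enzyme alone, so a duplication that ends in the short gap before the cassette is still favored.

Losing the insertion sequence closed only the easiest route. Duplications typically form at 10^-6 to 10^-2 per cell per generation, compared with about 10^-10 for a given substitution. Even the much rarer ones that need no repeat and omit cyan could compete if few substitutions help enough. They might occupy few wells overall and still make up most of the class I am counting.

So I need to redo the assignments first.

1. I will streak each candidate well and take one bright colony and one resembling the founder, keeping unselected growth brief because tandem copies are readily lost.
2. The deciding measurement is qPCR of the isomerase gene against a distant single-copy locus. Provided both efficiencies are near 100%, copies = 2^(−ΔΔCt), with ΔΔCt being the clone's target-minus-reference Ct less the founder's. Founder replicates will show me what one copy looks like.
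3. I will sequence the promoter from those same colonies.
4. I will read yellow in nonselective medium, so that growth differences do not skew it, subtract background, and divide the fold increase by copies. Extra copies and a quotient around one mean amplification alone. A clearly larger quotient suggests a mutation as well.
5. Clones with one copy and the original promoter stay unassigned while I look further upstream and for trans-acting changes.
6. I will rebuild promoter changes in the founder and sequence junctions to confirm amplification boundaries.

The modeler will get separate proportions for promoter mutation, amplification, both and unresolved. I will add that they apply to this promoter and medium, since changing either could change the winner.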